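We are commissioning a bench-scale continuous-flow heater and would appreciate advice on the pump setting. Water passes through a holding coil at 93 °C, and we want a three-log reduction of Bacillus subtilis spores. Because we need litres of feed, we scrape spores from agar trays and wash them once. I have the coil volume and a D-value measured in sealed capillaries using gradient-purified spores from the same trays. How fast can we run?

Most people would triple the capillary D-value and divide the coil volume by that time. This will probably run the pump too fast. Spores given a single wash, particularly off agar, endure wet heat longer than their gradient-purified siblings, even if core water, calcium dipicolinate and germination are indistinguishable.

Refill your capillaries with the actual feed, at its working concentration. Document its washing and any preheating, and check debris microscopically and supernatant protein at 280 nm. For at least two harvests, plot log10(survivors/starting count) against time at 93 °C and locate −3. Tripling D is valid only when that plot is linear.

Lengthen the slower result to cover batch variation and any warm-up inside the coil. Coil volume divided by this time gives an upper limit on flow. Reduce it so that even the fastest-moving liquid receives the full hold, then verify with inlet and outlet counts of the same feed.

The evidence comes mainly from dense suspensions, so the gap in dilute feed is uncertain. A matched purified sample will reveal it. Remeasure if you alter the washing.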